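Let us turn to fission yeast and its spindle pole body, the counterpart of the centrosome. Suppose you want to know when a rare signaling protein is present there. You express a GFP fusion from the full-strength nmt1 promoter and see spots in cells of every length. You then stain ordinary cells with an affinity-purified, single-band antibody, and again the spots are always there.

Conclude "always present," and you may have mistaken a short visit for a whole cycle. Overproduction can put protein at the pole out of season. Your antibody, meanwhile, might see a permanent neighbor of equal molecular weight, a conjecture you can test in depleted cells. Two different mistakes can give one answer.

So fuse mNeonGreen to the chromosomal gene under its own promoter, check that the cells divide normally, and film them with labeled tubulin, noting each arrival and departure. If you need more light, attach a second fluorophore and keep the protein scarce.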